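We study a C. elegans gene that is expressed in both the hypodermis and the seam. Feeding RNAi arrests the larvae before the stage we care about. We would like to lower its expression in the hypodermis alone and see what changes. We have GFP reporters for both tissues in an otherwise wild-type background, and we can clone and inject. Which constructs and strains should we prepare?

A quick assessment would conclude that any hypodermal RNAi must also silence the seam, since the tissues touch and worm RNAi is systemic. That can predict nearly complete loss where none is visible. Begin in your existing background, and expect local knockdown with the following design.

Assemble dpy-7syn1, an outron, a few hundred base pairs of sense exon, an intron spacer, the matching antisense fragment and the p10 3′UTR. The promoter variant matters, because native dpy-7 is weakly active in dividing seam cells and could make the hairpin there.

Build a GFP version first and inject it with a red co-marker. Fix each tissue's exposure on non-carrier siblings, then classify carriers' signals as absent, reduced or unchanged. You should see a dim hypodermis beside a bright seam.

Do run this control, since findings on spread differ between labs and modest seam knockdown has not been excluded. Bring in sid-1 only if the seam fades: recovery in that mutant indicates transport, and no recovery suggests leakage. Then target your gene and compare carriers with non-carriers.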